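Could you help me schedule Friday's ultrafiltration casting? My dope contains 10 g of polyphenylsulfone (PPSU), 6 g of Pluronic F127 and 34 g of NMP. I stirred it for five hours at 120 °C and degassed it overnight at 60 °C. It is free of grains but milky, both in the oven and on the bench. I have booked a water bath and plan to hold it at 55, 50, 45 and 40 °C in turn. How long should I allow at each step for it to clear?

Your masses work out to 20 wt.% PPSU and 12 wt.% F127, beyond the roughly 10 wt.% additive that is miscible at 25 °C. This mixture demixes on heating and is two-phase from 20 °C to about 200 °C, so none of your holds will clear it. Book a freezer instead. Cold homogenizes the dope, and separation resumes slowly enough at room temperature for you to cast.

1. On Thursday, gently remix any layers, seal the flask and chill it to about −16 °C. Keep it even if it gels.
2. Leave it overnight. The necessary time is not established, so compare small aliquots chilled for different periods.
3. On Friday, allow a few hours for it to reach 20–25 °C unaided, still sealed against condensation.
4. Check that it is transparent and flows without lumps or layers. If haze remains, chill it longer before changing the recipe.
5. Cast promptly with room-temperature glass and blade, watching a spare aliquot for returning haze.

The clear dope is metastable, so do not warm it to thin it or release bubbles.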